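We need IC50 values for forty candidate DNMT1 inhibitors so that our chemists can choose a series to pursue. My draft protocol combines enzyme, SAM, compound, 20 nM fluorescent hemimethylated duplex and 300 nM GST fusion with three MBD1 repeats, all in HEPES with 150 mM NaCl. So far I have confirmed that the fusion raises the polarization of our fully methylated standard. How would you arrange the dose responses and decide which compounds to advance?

Your IC50 values depend on telling product from substrate, and this draft probably cannot. At 150 mM NaCl, the fusion has essentially no methylation preference, likely because its repeats strengthen nonspecific electrostatic binding. Plan on detecting at 400 mM NaCl with 1.5 µM fusion.

1. Establish selectivity before using any compounds. These conditions derive from one DNA sequence, and results elsewhere are mixed. Titrate both duplexes at 150, 250, 300 and 400 mM NaCl, going higher if needed. Take the fusion to several micromolar, because salt weakens binding. Use 10–20 nM DNA in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Competitor DNA is an untested alternative to salt.

2. Fit both dissociation constants. Pick a salt level with a large Kweak/Ktight at which product binding still nearly saturates, and use fusion near √(Kweak × Ktight).

3. Calibrate with 0–100% product mixtures. Require a linear response and well-separated controls, with Z′ above 0.5.

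4. Separate the reaction from detection, because salt inhibits DNMT1. Incubate enzyme, SAM, compound and 20–40 nM substrate without NaCl or fusion. Use ten threefold compound dilutions in replicate with matched DMSO, include vehicle and enzyme-free wells, and stay within the linear part of the reaction.

5. Add one volume of 3 µM fusion in 800 mM NaCl, adjusted if your optimum differs. Besides making binding selective, this halts methylation and dislodges DNMT1, which would otherwise raise polarization itself. Measure 10–15 minutes later.

6. Convert the readings to product formed, normalize to vehicle, and fit activity against log concentration to obtain each IC50.

7. Repeat the dilutions against an enzyme-free 1:1 mixture of substrate and product. A compound that shifts this signal is interfering with detection.

Advance the series with reproducible potency and a flat counter-screen.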